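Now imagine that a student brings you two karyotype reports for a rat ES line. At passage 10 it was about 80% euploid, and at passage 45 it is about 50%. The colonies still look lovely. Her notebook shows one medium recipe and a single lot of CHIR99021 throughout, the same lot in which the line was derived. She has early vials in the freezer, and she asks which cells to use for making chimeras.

Before we blame time in culture, we look at the reagents. Had she changed CHIR99021 supplier, aneuploidy could have doubled within a few passages without visible warning, and we would karyotype parallel cultures in both products. But she has used one lot from the beginning, so there is no source change to investigate. Take the usual reading, which is that abnormal cells accumulated over prolonged culture. Tell her to thaw an early vial into the same medium, keep passaging to a minimum, and confirm the karyotype before she injects.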